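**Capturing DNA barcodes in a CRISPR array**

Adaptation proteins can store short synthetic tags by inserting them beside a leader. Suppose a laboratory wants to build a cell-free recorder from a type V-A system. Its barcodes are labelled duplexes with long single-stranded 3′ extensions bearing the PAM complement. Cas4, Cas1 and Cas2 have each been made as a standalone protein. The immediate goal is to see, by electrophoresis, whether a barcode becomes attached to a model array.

A natural first attempt is to let Cas4 and Cas1 form a complex and then add the rest, following type I practice. With individually prepared type V-A proteins, this can defeat the reaction. Cas1 can abolish Cas4 cleavage even when Cas4 is in excess and the PAM complement is present, so the barcodes keep their extensions and no insertion is seen. Whether Cas1 alters the nuclease or covers the DNA is unknown.

The remedy is to trim first and integrate second. Use a buffer of 20 mM HEPES, pH 7.5, 25 mM KCl, 10 mM MgCl₂, 10% DMSO and 0.01% Tween 20, plus the 1 mM DTT that keeps Cas4 active. Combine roughly 10 nM 5′-labelled barcode with roughly 5 µM Cas4, and no other protein, for 30 minutes at 18 °C. Then supplement with 1 µM Cas1, 5–10 µM Cas2 and 150 nM leader-repeat hairpin, and hold at 30 °C for 30 minutes. After treatment with EDTA and proteinase K, a denaturing gel separates half-site products from the full-site products that surplus Cas2 promotes.

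Trimming needs tuning, as nanomolar Cas4 will probably do too little and prolonged exposure can destroy the barcode. Use a dose series and time course to find a shortened form that endures. Aim for 27–29 nucleotides in total, with overhangs of 4–6 and never below 3.

This guidance derives from qualitative observations of one system, and manganese, 37 °C and plasmid targets remain untested. Always compare staged, simultaneous and Cas4-free reactions. A pre-trimmed barcode checks the integrase, cleavage assays with and without Cas1 diagnose inhibition, and a catalytic mutant rules out stray nucleases. Only junction sequencing establishes orientation and PAM removal.

Staging is unnecessary for pre-trimmed barcodes and unsuitable where Cas4 depends on Cas1. A recorder that must run in one step should use the three proteins co-expressed and co-purified.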